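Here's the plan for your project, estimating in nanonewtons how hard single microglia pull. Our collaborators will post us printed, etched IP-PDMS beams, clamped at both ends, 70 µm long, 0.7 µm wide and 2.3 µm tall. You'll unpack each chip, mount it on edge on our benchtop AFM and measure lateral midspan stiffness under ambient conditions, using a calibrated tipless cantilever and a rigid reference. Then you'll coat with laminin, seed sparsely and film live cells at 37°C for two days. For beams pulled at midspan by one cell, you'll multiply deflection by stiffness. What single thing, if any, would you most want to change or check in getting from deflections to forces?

Multiplying deflection by stiffness assumes that I load the beam where the cell does, in the same direction, and that one number describes it throughout the experiment. Mounting on edge and selecting midspan pulls take care of geometry. The rigid reference and calibrated cantilever handle the instrument, and measuring after delivery covers etching and shipping. That leaves whether a dry stiffness describes the beam a cell actually pulls.

Taking a modulus of roughly 15 MPa, from memory, 192EI/L³ gives me about 0.5 nN/µm. Nanonewton forces will therefore move the beam by around its own width or more. Since both ends are clamped, it must then stretch as well as bend. I estimate that stretching carries as much load as bending by about 0.8 µm, a crossover independent of the modulus. At 2 µm, the initial slope could underestimate force severalfold.

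Could I just record a longer curve in air? Only if the beam's axial stress stays the same in culture. Its buckling strain is about π²w²/3L², or just 0.03%. Silicones typically expand by a few hundredths of a percent per degree, so warming by 15 degrees on a rigid chip could supply around ten times that strain. A beam that was taut on the bench could slacken or bow in the incubator, and a weak pull would then look strong. Existing tension or compliant supports might prevent buckling, but I know neither, and slight swelling or leaching in medium would shift the stress again. The two errors can run in opposite directions, so no single correction factor is safe.

The serious risk is that the ambient stiffness misstates forces severalfold. I would change the calibration to a full lateral force-deflection curve on laminin-coated beams equilibrated in medium at 37°C, covering the deflections cells produce, and read forces from that curve. If our benchtop AFM cannot work in warm liquid, this step justifies borrowing one that can.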